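Glycosylase assays are meant to measure DNA repair activity in nuclear extracts. With little substrate available, however, adding extract can lower the reading, probably because other proteins coat the substrate. Nonspecific competitor DNA brings the activity back.

PCR for mycoplasma in sheep nasal swabs behaves similarly. Even purified extracts inhibit amplification, possibly through background DNA, so dilution uncovers carriers otherwise missed. In both assays, material arriving with the target hides it.

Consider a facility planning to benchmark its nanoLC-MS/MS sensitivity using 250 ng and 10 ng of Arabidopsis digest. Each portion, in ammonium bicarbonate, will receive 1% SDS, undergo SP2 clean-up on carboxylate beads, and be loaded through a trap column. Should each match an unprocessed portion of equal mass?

Only the processed portions bring an extra substance towards the detector. Like the masking proteins and swab inhibitors, residual SDS can conceal a target that is present, though probably by disturbing separation and ionisation. The larger portion should perform well, while the smaller gives broad peaks and about a quarter of the expected identifications. The instrument would be wrongly judged insensitive.

SP2 copes with 5% SDS at 250 ng but only about 0.1% at 10 ng. The remedy, particular to this method, is a different carrier. Prepare 2% polyethylene glycol from equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and add it to 0.01–0.1% before the beads, omitting SDS. At 10 ng, expect roughly a tenth more identifications than from unprocessed digest.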